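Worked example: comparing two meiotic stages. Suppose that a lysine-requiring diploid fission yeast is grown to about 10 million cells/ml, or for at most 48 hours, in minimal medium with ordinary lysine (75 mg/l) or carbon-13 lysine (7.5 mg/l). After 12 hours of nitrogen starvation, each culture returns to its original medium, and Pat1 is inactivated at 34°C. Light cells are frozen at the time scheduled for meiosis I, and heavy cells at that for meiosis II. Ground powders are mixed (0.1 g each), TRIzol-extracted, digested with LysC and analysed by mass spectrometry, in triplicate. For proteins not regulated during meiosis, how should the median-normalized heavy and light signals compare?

If this comparison misled you despite agreeing triplicates and complete labelling, the cause would be something tied to the label every time. Carbon-13 itself is an unlikely culprit, since its isotope effects are tiny and pure lysine batches are nutritionally equivalent.

The tenfold difference in lysine supply matters much more. At roughly 10 to 20 pg of protein per diploid cell, about 7% of it lysine, 10 million cells/ml need roughly 7 to 14 mg/l. Your heavy culture will probably slow or exhaust its lysine, while the light culture has plenty, and the 48-hour limit lets it proceed regardless. Nitrogen starvation won't reliably erase that history, and returning to the original media restores the disparity. The heavy cells may also miss meiosis II at the scheduled time.

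You therefore shouldn't expect all unregulated proteins to give 1:1. Median normalization centres the ratios, but lysine limitation will probably lower ribosomal proteins and raise stress and amino acid biosynthesis proteins in the heavy channel, mimicking stage regulation. Use the same sufficient lysine concentration in both cultures, confirm stages by counting nuclei, and check a same-stage heavy/light mixture and a label swap.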